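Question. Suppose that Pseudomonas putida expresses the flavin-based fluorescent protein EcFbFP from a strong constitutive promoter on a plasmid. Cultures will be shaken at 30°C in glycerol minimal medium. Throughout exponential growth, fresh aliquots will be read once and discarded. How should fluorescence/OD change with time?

Model answer. Photobleaching cannot accumulate, because no aliquot is read twice. The harder issue is that a standing amount is being used to report production. Any such amount also depends on how fast things leave. A lymph node can hold more responding T cells during immune suppression, probably because fewer depart.

Here the pool is fluorescent protein, drained by growth and degradation. If losses outpace replacement, the ratio will fall and a steady promoter will appear to weaken.

Strongly expressed EcFbFP and PpFbFP do this in E. coli in minimal medium, especially with glycerol, partly through degradation and possibly through flavin shortage. In P. putida, a decline is only a suspicion. Prefer iLOV, which stays nearly flat in E. coli, and compare it with YFP using the same promoter, vector, host and medium. Attribute a trend to the promoter only if both show it.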